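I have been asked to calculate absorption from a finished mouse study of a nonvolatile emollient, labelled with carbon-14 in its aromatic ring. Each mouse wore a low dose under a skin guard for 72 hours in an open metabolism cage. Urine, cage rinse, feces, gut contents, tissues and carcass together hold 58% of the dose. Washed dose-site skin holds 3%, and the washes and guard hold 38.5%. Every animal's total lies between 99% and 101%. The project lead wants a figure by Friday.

Before adding these up, I should ask whether absorbed label could have left uncollected. Mice can metabolize even a nonvolatile, ring-labelled compound to CO₂, and after a low skin dose that can be a sizeable share of uptake. Neither rat data nor oral mouse data would rule it out. In open cages, the loss would leave a hole in the balance, and my sum would be only a lower bound until someone repeated the work with expired-air traps.

So is there a hole? Adding 58, 3 and 38.5 gives 99.5%, and the individual animals agree. The missing half point is less than a hundredth of the absorbed amount and is within ordinary measurement error. Recovery is essentially complete, which leaves no room for exhalation that would matter.

The usual sum stands. I will report 58% absorbed over 72 hours, with the variation between animals, and list the 3% in washed skin separately as potentially absorbable. There is no reason to request more animal work.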